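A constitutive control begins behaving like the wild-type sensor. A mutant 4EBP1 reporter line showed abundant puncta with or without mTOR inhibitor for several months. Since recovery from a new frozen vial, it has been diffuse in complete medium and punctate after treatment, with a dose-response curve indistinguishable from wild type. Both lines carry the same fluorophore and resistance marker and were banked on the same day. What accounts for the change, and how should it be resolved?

The new vial most likely contains the wild-type line, through mislabeling or a mix-up at banking or thawing. The lines look alike, survive the same selection and were frozen together. Silencing or drift would be very unlikely to recreate an exact wild-type dose response.

- Extract genomic DNA from the suspect culture and a known wild-type culture. Amplify the reporter with at least one primer in the tag or vector, to avoid endogenous 4EBP1, and Sanger sequence across the mutated sites.
- If the sequence is wild type, discard the culture and thaw another mutant vial, preferably from an earlier freeze. Verify it by sequence and by puncta without inhibitor.
- If the trace is mixed, the lines were cross-contaminated and the culture should also be replaced. This is less likely, since some cells should have remained constitutively punctate.
- If the mutations are intact, repeat the assay with freshly plated, verified cells, checking the plate map and file labels.

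Test a wild-type vial from the same day too, because a reciprocal swap would mean the mutant is stored under that label. STR profiling will not distinguish lines from the same parent.

If no correct stock survives, remake the line from sequenced plasmid. Set aside the control data collected since this thaw, and in future freeze one line at a time and genotype a vial from each batch.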